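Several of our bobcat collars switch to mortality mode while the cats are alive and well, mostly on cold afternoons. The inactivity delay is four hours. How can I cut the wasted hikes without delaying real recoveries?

I'd lengthen the delay to eight hours and confirm each alert before hiking. A bobcat curled up or basking can easily keep still for four hours, and eight to twelve is a common setting. The extra wait usually costs little evidence in cold weather. If the collars log activity, set the delay just beyond the longest still spell in your live cats.

If you can't reprogram remotely, keep the four hours and recheck after dusk and at dawn, when bobcats normally move. A return to normal pulse, changing bearings or GPS fixes clearly leaving the spot cancels the trip. If nothing has changed by dawn, go straight in. You'd rarely reach an afternoon alert with useful daylight anyway. Go sooner for a recently captured cat or one near a road or trapline, and check any signal that flips repeatedly at one location, since scavengers can move a collar.

Ask the manufacturer whether mortality mode resets with movement, because some collars latch, leaving you reliant on location alone.

If false alarms persist, see whether the same few collars trigger while their cats are travelling. That suggests an insensitive motion sensor or a cold-related fault, though a fault should be worse around dawn. Lower the activity threshold if possible or replace those units, and test a spare by moving it periodically in a freezer.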